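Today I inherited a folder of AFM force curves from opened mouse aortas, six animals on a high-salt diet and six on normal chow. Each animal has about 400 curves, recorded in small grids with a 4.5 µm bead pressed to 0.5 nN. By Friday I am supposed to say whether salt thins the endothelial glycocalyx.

My first instinct is a median brush length per mouse. But excised endothelium has bare patches, and bare cells often stiffen with depth, which the model reads as a short brush on a stiff cell. If salt merely widened those patches, even my median would suggest thinning. I need to sort first.

I'll keep curves without a modulus plateau and fit F = (16/9)E√R δ^(3/2) near contact and near peak load, with bead radius R and indentation δ. The deep contact position Z₀, advancing piezo position Z and deflection d give separation h = Z₀ − Z + d + δ. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 then gives provisional length L and density N.

Next comes a two-component Gaussian mixture on log L and log deep modulus, restarted many times. The long, soft group is covered. Each mouse gets a covered fraction and, separately, a geometric mean length from covered sites only.

This approach has had little validation and always yields two groups, so I'll check that they really separate and map as patches.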